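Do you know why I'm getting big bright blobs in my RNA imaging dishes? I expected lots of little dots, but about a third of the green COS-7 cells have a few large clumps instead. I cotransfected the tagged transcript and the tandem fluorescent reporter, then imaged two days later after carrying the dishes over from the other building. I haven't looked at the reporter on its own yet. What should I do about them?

My best bet is overexpression. A tandem reporter bound to a repeated RNA tag clumps readily at high concentration, and COS-7 cells replicate plasmids carrying an SV40 origin, so levels can be very high by two days. If the blobs are mostly in your brightest cells, that fits.

Next time, try a fifth and a tenth as much reporter plasmid, each with the current amount of transcript plasmid and with a quarter of it. Keep total DNA constant with empty vector, image at about 24 hours, and choose dim cells. Include a reporter-only dish at your original dose and timing, since that's the most informative control. Blobs there mean the reporter accumulates by itself and needs a lower dose or weaker promoter. If they need the transcript, reduce that too, although a dark control only shows RNA dependence if your reporter is degraded when unbound.

The second possibility is stress granules, brought on by transfection or possibly the trip between buildings. Compare a dish imaged on arrival with one rested for an hour or two in an incubator near the microscope, and carry both in a prewarmed insulated box. Cytoplasmic blobs that dissolve with rest suggest stress, and staining for G3BP1 will confirm it. You could fix and stain your current dishes for this.

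Also check where the blobs sit. If they're nuclear and match the nucleoli in transmitted light, excess reporter is probably collecting there, which again calls for less of it. One or two spots elsewhere in the nucleus could be transcription from plasmid clusters.

If clumps persist at low doses, move to a weak or inducible promoter, stable expression, or U2OS cells, and use smFISH to check that your dots are transcripts. If yours is a tDeg reporter, try UbC or miniCMV, since even EFS may make it faster than cells can degrade it, and check that your COS-7 cells are nearly dark without the transcript. For now, exclude clumpy cells by a consistent rule and record the fraction. Try setting the exposure and contrast on a dim cell too, because autoscaling to a blob can hide perfectly good dots.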